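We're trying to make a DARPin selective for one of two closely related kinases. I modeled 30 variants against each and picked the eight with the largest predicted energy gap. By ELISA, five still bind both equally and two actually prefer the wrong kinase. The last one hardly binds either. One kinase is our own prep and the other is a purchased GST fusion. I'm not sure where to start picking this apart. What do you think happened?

Most likely the predicted gaps were mostly noise. Each score carries an error of 1 kcal/mol or more, and picking the largest differences favors those errors. The weak binder may simply be destabilized.

The ELISA could also hide real selectivity. Saturated wells make different affinities look equal, while GST dimerization, coating, and differences in phosphorylation or folded fraction can skew the comparison.

Start by titrating the parent and all eight against both kinases, with a GST-only control. A bias shared with the parent could reflect the reagents, so compare ratios relative to it. Then use solution competition or SPR, ideally with matched kinase constructs.

If selectivity is still absent, redesign around contacts where the kinases differ, or screen a small library with excess unlabeled off-target kinase as competitor.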